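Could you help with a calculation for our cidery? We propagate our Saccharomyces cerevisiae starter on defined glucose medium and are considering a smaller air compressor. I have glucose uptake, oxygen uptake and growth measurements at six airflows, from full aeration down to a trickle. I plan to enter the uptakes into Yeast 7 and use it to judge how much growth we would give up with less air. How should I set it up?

Close reaction r_1117 by setting its bounds to (0, 0) at every airflow. This mitochondrial aspartate transport step lacks known support and enables a loop that exaggerates growth when oxygen is scarce relative to glucose. Entering both measured uptakes does not stop it, so you could end up buying too small a compressor. Leave the aspartate-glutamate exchanger alone.

Next, enter glucose on r_1714 and oxygen on r_1992 as fixed negative fluxes, and maximize growth. To check the correction for your strain, also run the unedited model and graph both sets of errors against the glucose-to-oxygen ratio. Your low-air predictions should drop, with little change at full aeration.

Should they still run high, pin the worst case at its maximum growth and minimize total absolute flux. Follow any outsized internal or exchange fluxes, look up what the proteins involved actually do, and shut unsupported reactions one by one, rechecking all six airflows.

Save ATP maintenance tuning for the end, and examine slope and residuals as well as correlation. This fix has not been tested for anaerobic growth, so keep it to your aerated propagator.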